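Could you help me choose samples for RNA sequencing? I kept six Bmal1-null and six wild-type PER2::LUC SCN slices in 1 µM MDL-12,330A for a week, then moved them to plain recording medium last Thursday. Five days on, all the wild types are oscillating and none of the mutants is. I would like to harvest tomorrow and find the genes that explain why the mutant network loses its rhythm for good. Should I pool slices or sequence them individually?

Your mutants have had only one medium change. After prolonged MDL-12,330A, Bmal1-null slices usually need two before cycling again, even when wild types rebound immediately, so you could be sequencing a temporary pause. Postpone the harvest. Transfer every slice, controls included, into fresh drug-free medium with luciferin and record for at least another week. Look for repeated peaks in the detrended traces, spaced like each slice's irregular baseline. The evidence for this is thin, so tally recovery after each change. Then decide on pooling, if any lasting loss remains to explain.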